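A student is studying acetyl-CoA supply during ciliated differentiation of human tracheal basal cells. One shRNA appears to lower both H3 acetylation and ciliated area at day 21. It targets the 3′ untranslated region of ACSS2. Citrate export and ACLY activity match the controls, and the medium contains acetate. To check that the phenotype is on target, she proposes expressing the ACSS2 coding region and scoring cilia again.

**What would a hasty rejection of her plan get wrong?**

It would mistake replacement for a bypass. When airway cells lack citrate export, ACSS2 plus acetate can worsen ciliation despite higher total acetyl-CoA, and citrate with an importer is the better rescue.

**Which fact settles her case?**

She depleted ACSS2 itself, leaving the citrate route working. Her construct restores the very source she removed.

**How should she proceed?**

She should express it near normal levels alongside an empty vector, then repeat both measurements. Recovery would support an on-target effect.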